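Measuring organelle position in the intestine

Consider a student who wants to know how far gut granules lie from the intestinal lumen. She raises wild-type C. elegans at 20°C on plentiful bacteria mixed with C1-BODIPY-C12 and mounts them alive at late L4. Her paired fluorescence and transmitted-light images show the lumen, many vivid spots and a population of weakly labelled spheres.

Stage determines how this label is read. In daf-2 dauers that have just formed, bright structures are largely lipid droplets, an assignment tested by their persistence in a mutant without gut granules, such as glo-4. These animals, however, are well-fed L4 larvae, so the conventional reading of the vivid spots as gut granules applies.

The student should set one threshold above the weak droplet signal, locate each spot's centre and measure its shortest distance to the traced lumen. She then summarises these distances for each worm.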